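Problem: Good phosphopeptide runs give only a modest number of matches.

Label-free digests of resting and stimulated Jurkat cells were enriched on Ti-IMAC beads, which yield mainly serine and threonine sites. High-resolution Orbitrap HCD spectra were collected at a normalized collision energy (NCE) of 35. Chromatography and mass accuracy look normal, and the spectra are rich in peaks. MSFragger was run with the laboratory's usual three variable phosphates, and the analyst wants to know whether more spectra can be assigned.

Likely cause: The search expects phosphate to stay on the fragments, but at this energy most of it dissociates. Useful backbone peaks then go unmatched.

Remedy: Replace variable phosphorylation with labile mass offsets, which let a modified precursor match fragments that have lost the modification. The first step is the easiest to skip and is essential to the full gain.

1. Clear phosphate from the variable modification table. Do not keep it for multiply phosphorylated peptides, whose sequences can be found from their total offset.
2. Select labile mode, list the offsets 0, 79.96633, 159.93266 and 239.89899, and limit them to S, T and Y.
3. Activate delta mass localization and give −18.01056 as the fragment remainder left by phosphoric acid loss.
4. Leave the diagnostic ion and peptide remainder fields blank.
5. Confirm that neutral loss removal is on, since plain dehydration imitates the remainder.
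6. Set mass shifts to be reported as variable modifications, and apply Percolator validation and a 1% FDR filter.
7. Run PTMProphet in lability mode to place the sites, which the search cannot do for multiple phosphates. Exclude the phosphoric acid neutral loss there, or water losses may be read as site evidence.

What to expect: Label-free matches should rise by roughly a third. A hybrid search that keeps variable phosphate alongside the offsets looks safer, but its extra candidates have little fragment support, and it gives up roughly half of that gain.

How to verify: The margins come from limited human Orbitrap evidence and concern identification only. Count unique peptides and confidently localized sites before and after the change, and examine backbone and remainder ions in several newly assigned spectra.

Exceptions: Near NCE 25, hybrid searching does about equally well. At lower energies or on other instruments, test variable-to-offset splits of 3:0, 2:1, 1:2 and 0:3 at the same FDR. Drop the −18 remainder for phosphotyrosine enrichments, and prefer conventional or hybrid searches for electron-based activation.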